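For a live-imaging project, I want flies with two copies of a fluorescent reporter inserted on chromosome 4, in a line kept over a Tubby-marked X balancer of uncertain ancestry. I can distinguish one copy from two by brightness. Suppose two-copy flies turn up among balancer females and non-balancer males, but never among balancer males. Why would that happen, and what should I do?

That pattern points to an X;4 translocation. In FM7-A, Tb¹, the cause is known: essential X-tip genes sit on an unmarked fourth, and balancer males die when other fourths replace it. Females can survive because their second X supplies those genes. For your unidentified balancer this is an inference, which you can check by backcrossing to ci gvl ey sv males and looking for the same gap among about 50 balancer sons. Assume it meanwhile, and first try another X balancer, replacing both fourths with the reporter chromosome.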